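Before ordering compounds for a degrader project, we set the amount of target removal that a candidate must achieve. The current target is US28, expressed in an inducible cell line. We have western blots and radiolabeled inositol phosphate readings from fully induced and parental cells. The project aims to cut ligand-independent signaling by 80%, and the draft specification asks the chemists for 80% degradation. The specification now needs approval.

Change the provisional requirement to about 98% degradation. A little US28 sustains much of the output, probably by nearly saturating its pathway, so removing 80% could leave roughly 70% of the signal.

1. Titrate expression widely, measuring protein and signaling together, because the requirement depends on this line's curve. Use lysate dilutions to quantify faint bands.
2. Divide counts by total incorporated label and subtract the parental value. Repressed cells make a poor blank because leaked receptor still signals.
3. Express signal, S, and protein, R, as fractions of their fully induced values. Fit S = R(1 + K)/(R + K) to find K, the expression giving half the plateau.
4. Solve R = SK/(1 + K − S) to turn the signaling goal into a protein goal. With S = 0.2 and a starting K of 0.1, R is about 0.02.
5. Confirm candidates by signaling, because that starting K rests on little evidence and the curve can understate activity at very low expression. You may need more than 99% removal.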